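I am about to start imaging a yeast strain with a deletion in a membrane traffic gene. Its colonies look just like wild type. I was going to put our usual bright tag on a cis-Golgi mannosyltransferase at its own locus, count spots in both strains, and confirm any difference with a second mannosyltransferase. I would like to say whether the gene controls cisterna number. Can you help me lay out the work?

Change your confirming marker first. Two mannosyltransferases can drop together and give matching low counts even when every cisterna remains. Choose a second cis-Golgi protein that is not a glycosyltransferase.

The precedent is ecm9Δ, where growth is normal but most Golgi glycosyltransferases are reduced in purified Golgi, and Anp1 and Mnn9 are difficult to tag with 3×mCherry. Only one purification approach and unsuccessful strain building stand behind this, and your deletion may differ.

To find out, set up each candidate alongside a tolerant locus such as SEC7, in mutant and wild type on the same day. Should SEC7 fail too, work on the transformation. Should a candidate fail solely in the mutant, try a different protein or tag, and say nothing about lethality without tetrads.

With the strains in hand, compare both overall brightness and the signal within spots. Set aside counts from any marker that fades or disperses in the mutant. Conclude that cisterna number changes only if both kinds of marker agree, and present that as support, since both might depend on Golgi recycling.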